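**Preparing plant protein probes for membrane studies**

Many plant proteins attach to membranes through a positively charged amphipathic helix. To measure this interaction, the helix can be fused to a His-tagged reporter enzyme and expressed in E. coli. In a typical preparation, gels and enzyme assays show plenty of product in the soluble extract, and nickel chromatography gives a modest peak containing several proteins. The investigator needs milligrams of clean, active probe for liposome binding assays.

Incubate the lysate with 0.2% sarkosyl (N-lauroylsarcosine) for 15–18 hours at room temperature before removing the debris. Loaded directly, such fusions often run through the column despite being soluble. Concealed tags, soluble aggregates and adhesion to host proteins are possible explanations. Stricter washing cannot recover protein that never bound, whereas this treatment can raise both capture and purity.

1. Break the cells in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. On the first attempt, set aside a portion to purify untreated.
2. Combine nine volumes of crude lysate with one volume of 2% sarkosyl in the same buffer. Mix gently for the full incubation.
3. Spin at 15,000 × g for 45 minutes at 4°C, and pass the supernatant through 0.45 µm and then 0.22 µm filters.
4. Apply it to the nickel column and wash with the Tris and salt buffer, saving both effluents.
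5. Run a linear gradient into that buffer supplemented with 500 mM imidazole and 0.2% sarkosyl.
6. Dialyze into detergent-free buffer, such as 166 mM sodium bicarbonate pH 8.0, with or without 333 mM NaCl. Be thorough, since residual detergent can disturb liposomes.
7. Compare treated and untreated flow-throughs and washes by Western blot. Multiply total eluted protein by fractional purity to obtain each yield.
8. Assess aggregation by dynamic light scattering, and measure activity per mole of probe. Sarkosyl slightly alters conformation while present, so make these measurements after dialysis.

If the probe is clipped, try a shorter or colder incubation, although neither is validated. Do not assume that another detergent will serve, as polysorbate 80 can perform poorly. Experience is limited to a few scaffolds, the separate contributions of detergent and time are unknown, and the method has not been compared with nuclease, higher salt or imidazole during loading. Enzymes sensitive to detergent may be unsuitable.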